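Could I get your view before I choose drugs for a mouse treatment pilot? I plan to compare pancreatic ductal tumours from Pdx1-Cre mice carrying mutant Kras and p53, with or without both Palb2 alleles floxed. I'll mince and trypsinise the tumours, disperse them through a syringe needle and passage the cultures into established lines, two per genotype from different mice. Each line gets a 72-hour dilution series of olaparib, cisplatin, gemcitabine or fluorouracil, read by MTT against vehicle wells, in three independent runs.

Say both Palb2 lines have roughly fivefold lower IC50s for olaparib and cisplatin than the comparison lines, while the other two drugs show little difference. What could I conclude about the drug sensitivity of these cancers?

The first question is which cells the lines contain, since pancreatic tumours can be mostly stroma and nothing here sorts them. Suppose cancer cells start at only 10% of the attached cells and double roughly daily, while fibroblasts double every three days. In two weeks they expand about 16,000-fold and 25-fold respectively, leaving roughly 99% cancer cells. Primary mouse fibroblasts also tend to senesce within several passages, whereas Kras/p53 mutant cells keep dividing. An immortalised fibroblast line is possible, but it should retain functional Palb2 because stroma largely escapes Pdx1-Cre. Stromal takeover therefore explains poorly why two independent Palb2 lines would show precisely the sensitivities expected of defective homologous recombination. PCR for the recombined alleles would readily confirm all four identities.

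The second question is whether growth rate distorts a 72-hour assay. Lines doubling every 24 or 36 hours complete three or two divisions, which can shift IC50s, particularly for olaparib, whose damage accumulates through replication. However, Palb2 loss would more probably slow growth and mask sensitivity. A growth difference large enough to produce a fivefold shift should also affect gemcitabine and fluorouracil, and MTT saturation in crowded wells should similarly distort all four curves. The two unchanged drugs argue against both artefacts.

The supported conclusion is that these Palb2-deficient tumour lines are selectively about fivefold more sensitive to olaparib and cisplatin, consistent with impaired homologous recombination. Both are sensible choices for the pilot, with vehicle groups in both genotypes and gemcitabine as an optional comparator. Gemcitabine and fluorouracil may still be active, but show no Palb2 selectivity. The pilot will establish how much of the advantage survives at tolerated doses in intact, poorly perfused tumours.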